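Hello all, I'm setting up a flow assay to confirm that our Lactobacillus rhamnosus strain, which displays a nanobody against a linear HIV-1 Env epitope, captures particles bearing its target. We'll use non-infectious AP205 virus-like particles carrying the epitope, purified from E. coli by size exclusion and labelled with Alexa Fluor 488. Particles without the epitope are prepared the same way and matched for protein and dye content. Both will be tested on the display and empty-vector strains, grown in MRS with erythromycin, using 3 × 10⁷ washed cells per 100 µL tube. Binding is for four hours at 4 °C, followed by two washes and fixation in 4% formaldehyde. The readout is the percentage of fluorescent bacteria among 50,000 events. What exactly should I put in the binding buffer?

The buffer mainly needs to keep the nanobody folded and stop particles sticking to bacteria or plastic, so I'd start from PBS with albumin and ask whether anything here demands more.

Lactobacilli can acidify their surroundings, but washed cells at 4 °C with no sugar should produce little acid, so phosphate buffering should be enough. Those conditions also make growth, plasmid loss and proteolysis minor concerns over four hours, which leaves no reason for erythromycin or protease inhibitors. Nanobody binding to a linear peptide doesn't ordinarily need calcium or magnesium either.

AP205 particles from E. coli usually contain host RNA, and both that and the dye could affect stickiness. However, most of the RNA is enclosed, and your control particles share the preparation and dye content. I wouldn't add nuclease, heparin or extra salt on that basis, particularly as high salt could weaken real binding.

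The more serious way to be fooled would be a convincing positive that had nothing to do with recognition. The epitope might make particles adhesive or form aggregates that get counted as bacteria, but that should also show with the empty-vector strain. Displaying a nanobody might make the cell wall stickier, but that should also show with the epitope-free particles. Your four combinations already make the comparisons that would expose these problems, so the buffer only has to keep background low enough for the percentages to separate. Albumin and a little nonionic detergent should do that, and a thick Gram-positive wall tolerates both well.

I'm fairly confident the standard recipe is right. Use PBS at pH 7.4 (137 mM NaCl, 2.7 mM KCl, 10 mM Na₂HPO₄ and 1.8 mM KH₂PO₄) with 1% w/v BSA and 0.05% v/v Tween 20, filtered at 0.22 µm. Use it cold for binding and both washes, then resuspend the pellet in your formaldehyde made up in plain PBS.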